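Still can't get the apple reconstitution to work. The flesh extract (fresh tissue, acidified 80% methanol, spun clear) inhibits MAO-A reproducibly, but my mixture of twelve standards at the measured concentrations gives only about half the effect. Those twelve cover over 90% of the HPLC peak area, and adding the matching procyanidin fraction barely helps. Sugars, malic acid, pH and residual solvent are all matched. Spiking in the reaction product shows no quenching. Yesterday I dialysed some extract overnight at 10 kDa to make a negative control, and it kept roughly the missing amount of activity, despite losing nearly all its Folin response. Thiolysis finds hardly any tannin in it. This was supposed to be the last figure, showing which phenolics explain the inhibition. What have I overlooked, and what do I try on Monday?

Your dialysis suggests a second, non-phenolic inhibitor, so the reconstitution may be right. My best bet is apple thaumatin-like protein, with pectic polysaccharide a distant second. This sturdy, disulfide-rich protein survives acidified methanol and spinning, stays behind a 10 kDa membrane and can inhibit MAO-A. Your phenolic HPLC would miss both candidates.

On Monday, split the retentate and compare everything at equal tissue equivalents.

- Add retentate to your twelve standards and compare dose responses with the whole extract. Do this first, since full recovery would account for the gap.
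- Run extract and retentate, equivalent to 20 to 35 mg of flesh, on reducing 15% SDS-PAGE with Coomassie. Expect a major band near 33 kDa, and send it for mass spectrometry. Use silver staining if nothing shows.
- Digest one portion with proteinase K and boil another. Remove or inactivate the protease and run a protease-only control, since it can destroy MAO-A. Lost inhibition after digestion implicates protein, but this one may survive either treatment, so check digestion on the gel.
- Treat another portion with pectinase, with its own enzyme blank, to test for pectin.
- Dialyse extraction solvent alone to exclude membrane preservatives.

If the band is there, check that inhibition follows it through non-denaturing gel filtration on Superdex 75, though phenolics bound to the protein could still contribute. If the activity tracks neither protein nor pectin, try PVPP. Loss of inhibition would suggest oxidised phenolic polymers, which resist thiolysis, although the low Folin response makes them less likely.

You can still have your last figure by showing extract, standards, retentate and the recombined mixture. If the add-back works, it shows that the phenolics explain about half and a non-dialysable fraction supplies the rest.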